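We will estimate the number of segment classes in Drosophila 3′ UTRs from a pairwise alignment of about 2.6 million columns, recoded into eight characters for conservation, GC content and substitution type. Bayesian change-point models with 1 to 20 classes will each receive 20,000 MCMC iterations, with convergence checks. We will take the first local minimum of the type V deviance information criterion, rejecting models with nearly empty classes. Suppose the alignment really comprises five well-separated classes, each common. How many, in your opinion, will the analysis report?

The first thing I would consider is whether your rule could stop too early. The type V criterion adds half the variance of the deviance to its mean, and that variance can be noisy in correlated MCMC samples. A chance rise could create a premature local minimum. However, every model below five classes must merge common, well-separated classes. With 2.6 million columns, even a rough gain of 0.01 log-likelihood units per column over a fifth of the alignment lowers the deviance by about 10,000. Noise would have to rival gains of that order, which is unlikely in chains that have converged and mixed adequately.

The opposite risk is that the criterion keeps falling beyond five, since it penalizes surplus mixture components only weakly. With real sequence, extra classes can absorb heterogeneity that the model describes imperfectly. Under your supposition, though, there is no further structure for them to capture. A sixth class would usually be nearly empty, which you reject, or would duplicate an existing class with negligible improvement. A duplicate could win narrowly by chance, but its nearly identical character frequencies would make it recognizable. Taking the first minimum also keeps you from choosing a chance dip far along the plateau.

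I expect the analysis to report five classes. The criterion should fall steeply up to five and then flatten or rise, with all five classes well populated and larger models adding only empty or redundant ones.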